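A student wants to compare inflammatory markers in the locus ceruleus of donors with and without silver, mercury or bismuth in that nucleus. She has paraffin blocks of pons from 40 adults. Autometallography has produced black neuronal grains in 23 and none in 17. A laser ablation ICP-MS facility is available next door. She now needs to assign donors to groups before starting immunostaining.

**Question 1. Can the 17 donors without grains serve as the comparison group?**

Not yet. Autometallography responds to minute amounts of metal, but only in reactive inorganic deposits such as sulfides and selenides. Ablation needs more metal but measures it in any form. She should expect half or more of the 17 to show a metal on ablation, usually silver. Leaving them in the comparison group could hide a real difference in inflammation. That expectation rests on limited evidence, mostly from donors with multiple sclerosis, so she must measure her own rate.

**Question 2. What measurements does she need?**

She needs both techniques on adjacent sections from all 40 donors. Each staining run requires a known positive and a counterstain-only section to distinguish neuromelanin. She records the percentage of neurons with at least ten grains.

On unstained 7 µm sections, she maps silver-107, mercury-201, bismuth-209 and phosphorus with a 50 µm spot, locating the nucleus on the same side of a stained neighbor. She scores maps blind to staining, with thresholds from blanks and surrounding tissue. Signal must follow the anatomy, and cut edges are suspect. Doubtful silver is checked against silver-109 and processing blanks.

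**Question 3. How do the results become groups?**

She reports all four combinations. With passing controls, ablation alone suggests a form that cannot be stained, while staining alone suggests deposits too sparse to map. Both count as metal detected, as do double positives. Only double negatives enter the comparison group, labeled "metal undetected." Her rate of misleading negative stains is the ablation-only count divided by 17, with a binomial interval.

In double positives, the maps merely suggest what the grains contain. Before calling them silver, she restains an adjacent section after potassium cyanide treatment, following cyanide safety rules. Loss of grains supports silver, whereas persistence points to mercury or bismuth.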